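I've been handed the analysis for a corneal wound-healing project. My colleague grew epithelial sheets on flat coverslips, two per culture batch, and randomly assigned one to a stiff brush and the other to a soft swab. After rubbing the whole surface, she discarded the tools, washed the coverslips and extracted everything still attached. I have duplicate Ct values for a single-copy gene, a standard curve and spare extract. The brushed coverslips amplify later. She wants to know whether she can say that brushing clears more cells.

My first question is where the measured DNA came from. If it had come off the tools, I couldn't equate yield with scraping power. It would also reflect how well each head reached the tissue, held its load and let go during extraction. On healthy cat conjunctiva, a little flocked swab can outyield a cervical brush severalfold despite being gentler.

But she threw the tools away and extracted the coverslips. A removed cell is absent from my measurement whether it stuck in the bristles or floated off in the wash. Both tools also had an open, flat surface to work on. Her straightforward interpretation applies, and I can do the usual paired analysis.

First, I'll check that the duplicates agree and fall within the standard curve, then average them. I'll take the efficiency E from that curve, with 1 meaning that the product doubles each cycle.

Second, I'll dilute some of the stronger extracts from each treatment tenfold and look for a shift of about 3.3 cycles. That is my routine check that late amplification reflects scarce template.

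Third, I'll subtract the swabbed coverslip's Ct from the brushed coverslip's Ct within each batch. A positive value means that less DNA remained after brushing. My sample size is the number of batches, since duplicate wells only repeat the measurement.

Fourth, I'll plot those differences and, provided they look reasonably normal, run a paired t-test and calculate a 95% confidence interval.

Finally, I'll raise (1 + E) to the mean difference and to each confidence limit. This tells me how many times more DNA the swab left behind than the brush did.

If that interval lies above 1, she can report that brushing cleared more of the sheet, using residual DNA as the proxy for remaining cells. I see no need for an experiment on recovery from the tools.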